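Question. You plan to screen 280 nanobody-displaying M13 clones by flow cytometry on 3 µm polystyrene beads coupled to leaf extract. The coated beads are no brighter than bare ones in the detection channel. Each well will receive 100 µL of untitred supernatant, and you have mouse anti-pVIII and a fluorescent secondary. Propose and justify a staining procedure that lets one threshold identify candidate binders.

Model answer. Leaf pigment fluorescence is the obvious concern, but the coating adds nothing in this channel.

More important is that equal volumes will deliver unequal doses. If nonspecific attachment grows with dose, and everything attached is labelled, a fixed threshold rewards concentrated samples. Prolific clones could therefore be mistaken for binders of leaf proteins.

With scFv-phage on small magnetic beads, adding anti-pVIII before any wash can give lower background that depends less on titre, while binders remain detectable. Unbound phage probably consume the surplus antibody. Whether this carries over to nanobodies on polystyrene has to be checked.

I would dilute phage lacking a nanobody across the expected titres, covering at least 10^8 to 10^10/mL, and bind two sets to beads. One would be washed first, and the other left in its supernatant. Both would get anti-pVIII at 1 µg/mL for an hour, then a spin, a PBS wash and the secondary. I would screen with the order that gives the flattest, least variable background, probably the unwashed one, provided that a known binder still stands out.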